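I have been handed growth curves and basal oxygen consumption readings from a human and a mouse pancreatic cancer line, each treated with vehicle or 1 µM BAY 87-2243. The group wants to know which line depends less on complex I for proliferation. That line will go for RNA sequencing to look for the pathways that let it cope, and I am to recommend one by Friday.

I can only compare dependence if complex I is fully blocked in both lines. With this compound, 1 µM may do that in human cells while mouse cells need something like twenty times more. I could end up sequencing an underdosed line and calling it tolerant. My files cannot exclude that, since growth and basal respiration can both fall under incomplete blockade. Nor can I just multiply by twenty, because the evidence for a species rule is thin.

I will request titrations in both lines, going to at least 20 µM in the mouse cells. After oligomycin and optimized FCCP, I will subtract the rotenone/antimycin rate and express what remains as a fraction of the corrected vehicle rate. Each line gets the smallest dose leaving almost nothing.

Those doses must then spare matched complex I knockouts over 72 hours with pyruvate and uridine, or I would be ranking off-target toxicity. EVP 4593, which may shift only about twofold, would make a useful cross-check once validated likewise. My recommendation will wait for new growth curves.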